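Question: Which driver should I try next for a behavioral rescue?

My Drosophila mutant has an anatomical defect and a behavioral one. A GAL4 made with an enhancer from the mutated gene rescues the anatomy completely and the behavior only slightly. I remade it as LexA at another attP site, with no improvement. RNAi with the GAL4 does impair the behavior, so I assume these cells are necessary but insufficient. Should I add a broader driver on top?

Best answer: Hold off on adding one, because that keeps your current construct in the fly. A gene's own enhancer fragment can produce a behavioral defect by itself while sparing anatomy. This would make your rescue look too weak and your RNAi look too strong. Moving to LexA kept the fragment, so the repeat doesn't settle it.

I would work in this order. Steps 1 and 5 matter most.

1. Assay the GAL4 and the LexA separately, without effectors, in flies whose gene is intact. Use as many copies as the rescue had, include driverless controls of the same background, and measure both phenotypes.

2. See whether the two constructs cause the same defect. If so, their common enhancer is the leading suspect. Check for vector effects with another enhancer in the same backbone and attP site.

3. Plot rescued mutants alongside both driver-only flies and wild type. When the driver already spoils performance, a low rescue score doesn't show that cells are missing.

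4. Pick a preferably sparse line from an unrelated locus that includes your candidate cells. Demonstrate overlap using a knock-in reporter or intersectional labeling, and make sure this line behaves normally by itself.

5. Use it with your existing cDNA and RNAi, with the old enhancer construct crossed out completely. If rescue is complete and knockdown mimics the mutant, you have support for action in its cells. Establish which ones express the gene before attributing the effect to those that both lines label.

6. Go back over any split-GAL4 or GAL80 experiments. Those containing an interfering fragment share the confound, although they remain useful for anatomy and unaffected phenotypes.

If step 1 is clean, broader coverage is reasonable to try, along with checks of timing, dose, isoform, and background. Evidence for this artifact is limited, and its frequency is unknown. Competition for transcription factors is only a proposed mechanism. Since the defect can survive transgenic supply of the gene, don't treat it as simple loss of native expression.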